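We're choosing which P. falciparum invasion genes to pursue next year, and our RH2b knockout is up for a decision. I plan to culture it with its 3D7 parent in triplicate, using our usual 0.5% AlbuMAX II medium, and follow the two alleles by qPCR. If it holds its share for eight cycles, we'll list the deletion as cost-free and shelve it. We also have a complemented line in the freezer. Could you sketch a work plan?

A flat curve could lead you to shelve a gene that matters. Losing a ligand can cost very little in AlbuMAX yet several times more in human serum. This hasn't been established for ligands generally, so test RH2b in both before deciding.

Make your usual medium and one with 10% compatible, non-immune human serum from the same RPMI base. Hold lots, red cells and handling constant. Give each line two cycles by itself in each medium to get past the adjustment, and then start parallel triplicates from equal numbers of synchronized rings.

Take DNA at the start and at all eight cycles. With the qPCR calibrated on known mixtures, plot ln(knockout/parent) against cycle for each well, omitting unquantifiable points. The cost is the slope with its sign reversed. Give both costs, and test for an interaction between cycle and medium.

Thaw the complemented line for a repeat in both media, using different serum and another red cell donor. If no cost appears, record it as undetected in these two media.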